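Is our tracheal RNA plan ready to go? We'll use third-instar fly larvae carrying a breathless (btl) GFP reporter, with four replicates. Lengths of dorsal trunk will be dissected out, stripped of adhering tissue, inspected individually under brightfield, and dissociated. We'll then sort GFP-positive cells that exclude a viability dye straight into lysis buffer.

Freeing cells from cuticle can kill some, which would be most people's concern, but your dye keeps those out.

What caught my eye was using an imaging marker to collect a cell type. Shared markers let other cells be counted as the target, as when support cells leaving cultured retina take up a neuronal stain and inflate estimates of nerve growth. From whole embryos, btl sorting brings along midline, amnioserosa, lateral ectoderm and endoderm, so even a midline-subtracted profile isn't tracheal.

That requires other labelled tissues to be in the suspension, however. Yours starts from cleaned tubes, each recognised by its anatomy independently of GFP. Whatever else glows in the larva stays in the dissecting dish. Go ahead with the btl sort as planned.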